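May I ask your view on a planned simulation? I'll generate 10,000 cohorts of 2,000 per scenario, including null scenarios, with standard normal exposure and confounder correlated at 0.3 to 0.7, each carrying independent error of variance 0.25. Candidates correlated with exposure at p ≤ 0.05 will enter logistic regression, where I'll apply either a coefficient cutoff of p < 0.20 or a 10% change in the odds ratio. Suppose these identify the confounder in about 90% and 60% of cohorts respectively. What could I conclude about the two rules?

With 10,000 cohorts, the Monte Carlo standard error on each percentage is at most half a point, so a 30-point gap is real. The correlation screen won't be driving it, because measurement error only reduces the correlations to about 0.24 to 0.56, which 2,000 subjects will detect virtually every time.

The gap also makes sense. At this sample size, a modest association with the outcome easily passes p < 0.20, while shifting the odds ratio by 10% takes fairly substantial confounding, especially when a noisy confounder permits only partial adjustment.

A rule can score well simply by admitting more variables, though, and your null scenarios will measure that cost. I'd expect the p-value rule to retain about 20% of candidates when neither variable affects the outcome, and the change rule far fewer.

You could conclude that p < 0.20 is clearly the more sensitive rule under the conditions simulated, missing about one confounder in ten against four in ten. Report that alongside each rule's false selection rate.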